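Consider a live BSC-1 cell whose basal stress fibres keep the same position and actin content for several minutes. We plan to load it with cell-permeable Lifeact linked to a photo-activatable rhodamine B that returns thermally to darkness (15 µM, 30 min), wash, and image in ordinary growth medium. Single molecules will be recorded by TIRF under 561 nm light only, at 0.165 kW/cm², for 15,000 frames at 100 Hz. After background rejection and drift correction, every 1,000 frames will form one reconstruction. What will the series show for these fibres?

The striking detail is that a photo-activatable dye is being imaged with no violet activation light. If every molecule stayed dark until activated, the few initially fluorescent ones would soon be lost, and the fibres would fade from the series despite remaining in the cell.

That would require the fluorescent population to have no means of renewal. Rhodamines that close thermally to a dark form, however, generally exist in an equilibrium, with a small fraction opening spontaneously. A small fraction is just what single-molecule imaging needs. As a rough illustration, 1 µM probe amounts to 600 molecules per cubic micrometre, and binding concentrates it further on fibres. Even one open molecule in a thousand would provide a useful scattering of spots. The exact rate depends on the dye and its surroundings, and chiefly sets how densely each image is filled in.

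Bleaching is also unlikely to exhaust the supply. The closed form absorbs almost nothing at 561 nm, the intensity is modest for localization microscopy, and TIRF illuminates only the lowest 100 to 200 nm or so. Lifeact exchanges on actin in about a second or less, so spent probe is replaced from the rest of the cell. Freely diffusing molecules mostly blur during a 10 ms exposure, whereas bound ones give spots that can be localized.

The recording lasts 150 seconds and yields 15 reconstructions of 10 seconds each. These should show the same basal fibres in the same positions, more sharply than conventional TIRF, with broadly similar localization density and perhaps a mild decline over time. Each image samples a different set of molecules, so the fine grain and small gaps will vary at random, especially on thin fibres. Beneath that speckle, the series will show the fibres as stable, and pooling it will give a more continuous picture of them.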